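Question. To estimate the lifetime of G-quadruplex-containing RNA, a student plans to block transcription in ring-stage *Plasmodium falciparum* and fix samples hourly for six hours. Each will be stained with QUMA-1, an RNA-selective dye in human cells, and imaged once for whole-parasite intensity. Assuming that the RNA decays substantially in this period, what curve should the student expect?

Model answer. Cumulative photobleaching will not shape the curve, because each sample is imaged only once.

The weakness is that a single marker defines the measured pool outside the setting where it proved selective. Other things may join that pool, and their behaviour is then attributed to the target. In cold-exposed mouse brown fat, dendritic cells share a macrophage marker and probably account for most of the apparent macrophage division.

Here the additional member is DNA, which remains when transcription stops. The curve should decline towards a raised floor, whose height cannot be predicted from the qualitative evidence available. The student could overestimate the lifetime or infer a nonexistent pool of stable RNA.

Whole-parasite QUMA-1 intensity overstates RNA because much of it is nuclear and DNase-sensitive, and only some is RNase-sensitive. At every time point, parallel permeabilised slides need one hour at 37°C with DNase (about 0.12 U/µl), RNases A and T1, or buffer. After staining with 1 µM QUMA-1 and confirming DNA removal with DAPI, the student should fit only the RNase-sensitive, DNase-resistant component.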